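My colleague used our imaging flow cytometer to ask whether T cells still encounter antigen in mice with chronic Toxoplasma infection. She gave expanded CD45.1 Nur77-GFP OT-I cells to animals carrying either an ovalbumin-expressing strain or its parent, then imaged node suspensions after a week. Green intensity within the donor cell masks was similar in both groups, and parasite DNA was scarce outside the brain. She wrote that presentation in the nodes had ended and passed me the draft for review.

The green signal in each image comes from GFP made after Nur77 induction, less whatever has since decayed or been shared between daughter cells. It might reflect culture stimulation, antigen-independent induction during infection, or the fading remains of an earlier antigen encounter. Imaging cannot separate these histories any better than conventional cytometry can. Groups with matching GFP can still differ about fivefold in the proportion of extensively divided cells, so her conclusion does not follow.

I recommended repeating the transfer with division as the deciding measurement. She should keep both infections, matched for duration, because the parental group accounts for bystander proliferation. After expansion, she should rest the cells, record baseline GFP, and apply CellTrace Violet just before intravenous injection. On day seven, she should prepare brain, cervical nodes and inguinal nodes separately.

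Among focused single cells, she should select donors by CD45.1, as selecting violet cells would lose the strongest responders. Unlabelled host CD8 cells define the fully diluted gate. Each sample's score is 100 times the number of donors in that gate, divided by all donors imaged. This describes the recovered population and does not estimate how many injected cells responded.

For each node type, she should subtract the parental mean from the ovalbumin mean. A positive difference across repeats, analysed with experiment as a block, supports antigen-dependent stimulation. Dye-negative donors should also build up in the brain only when ovalbumin is present. Heavy dilution in parental mice would suggest bystander or culture-driven division.

The inguinal nodes may score as highly as the cervical nodes despite her PCR, so they cannot serve as negatives. Claiming where recognition happened would require an earlier harvest or egress blockade after homing. Finally, evidence for this reporter failure is narrow, and GFP may work at an earlier harvest if it separates her two groups.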